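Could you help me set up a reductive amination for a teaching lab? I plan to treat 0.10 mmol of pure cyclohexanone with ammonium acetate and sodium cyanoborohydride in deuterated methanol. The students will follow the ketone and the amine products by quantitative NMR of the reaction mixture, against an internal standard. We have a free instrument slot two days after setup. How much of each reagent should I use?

Use the standard 10 equivalents of ammonium acetate and 2 of cyanoborohydride, which here means 77.1 mg and 12.6 mg. Dose needs extra care with river organic matter measured after solid-phase extraction, where a large excess can lower the nitrogen-containing signal and mimic an underdose. You have a simple ketone and measure its yield directly in the mixture, so you need no dose series. Add the acetate first and the reductant 30 minutes later. Work in a hood and keep the waste away from acid, which can release hydrogen cyanide. Go ahead, and take the NMR yield at face value.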